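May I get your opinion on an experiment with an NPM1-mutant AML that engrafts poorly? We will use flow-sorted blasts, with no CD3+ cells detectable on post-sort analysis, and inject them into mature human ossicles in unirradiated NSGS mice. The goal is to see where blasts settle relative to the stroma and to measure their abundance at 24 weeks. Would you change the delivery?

I would keep it. Weak AML injected locally into these mice risks graft-versus-host disease when the cells are unsorted and OKT3 alone must restrain their T cells. Your blasts are verified free of CD3+ cells, so you aren't depending on the antibody. Whether either route engrafts better after purification is unsettled, and labs report different outcomes, so include CD3 in routine bleeds and measure your own ossicle grafts separately from mouse marrow. Proceed with injecting the sorted blasts directly into the ossicles.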